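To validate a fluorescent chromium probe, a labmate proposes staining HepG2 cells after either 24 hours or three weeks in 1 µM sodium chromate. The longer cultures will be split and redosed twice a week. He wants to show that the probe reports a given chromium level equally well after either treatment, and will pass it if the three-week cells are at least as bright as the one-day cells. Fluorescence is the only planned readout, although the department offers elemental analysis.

This acceptance rule could reject a probe that works perfectly. Dimmer cells at three weeks may really contain less chromium. A549 cells on the same regimen settle at about a third of their 24-hour level, even with repeated dosing and reduced cell counts. I suspect that dilution in dividing, denser cultures is responsible. HepG2 cells need not follow suit, so he should establish their chromium content independently before interpreting brightness.

He should begin with two weeks of the intended regimen, harvesting weekly at the same point in the feeding cycle that he will use for staining. A 24-hour exposure at 1 µM and untreated controls should run alongside.

For each harvest, he should wash the cells, count them, measure their mean volume and send a pellet for elemental analysis. Dividing the chromium amount by the product of count and mean volume gives the intracellular concentration.

If the two exposures give the same level, he can keep his doses. If the longer one gives less, the next step is to try a weaker one-day treatment:

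Trial dose = 1 µM × long-exposure level / one-day level.

Should HepG2 show a threefold gap, that would be about 0.35 µM. The uptake curve could bend at these low concentrations, so he should expose comparable cultures to 0.1, 0.2, 0.35, 0.5 and 1 µM for 24 hours, measure their chromium, and interpolate the dose that reproduces the long-exposure level. If the longer exposure instead gives more, the series should extend upward.

He can then run the three-week experiment against that one-day dose, staining and imaging both groups with identical settings and confirming chromium in sister cultures. Staining the dose series as well will give him a calibration curve.

I recommend replacing the brightness rule and passing the probe if both groups give comparable fluorescence at the same measured chromium concentration.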